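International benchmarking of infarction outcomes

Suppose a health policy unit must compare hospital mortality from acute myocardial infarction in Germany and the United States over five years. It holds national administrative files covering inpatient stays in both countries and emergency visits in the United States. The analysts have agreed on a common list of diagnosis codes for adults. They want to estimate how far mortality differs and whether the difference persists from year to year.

A shared case definition cannot find patients who never enter the file. Germany normally bills a death shortly after arrival as an inpatient stay, while American hospitals may bill it as an outpatient visit. Since roughly a quarter or more of hospital infarction deaths occur on the arrival day, losing a few such cases noticeably flatters the American rate.

1. Establish how each system records deaths before admission. Tabulate deaths by length of stay, looking for an unusually small share on day zero. Avoid shortening follow-up, which is likely to magnify the bias.

2. Calculate conventional mortality, D/N, where N counts inpatient cases and D their in-hospital deaths within 30 days.

3. Align the populations, which is the decisive step. Count emergency deaths without admission that have infarction listed first, E, and calculate (D + E)/(N + E) wherever inpatient data omit them. Do not add onward transfers, who should appear at the receiving hospital, or patients released alive, whose infarction was probably excluded.

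4. As a check, or as the sole correction when emergency data are unavailable, calculate (D − D0)/(N − N0) in both countries. N0 counts all same-day stays, including survivors, and D0 counts their deaths. Use identical admission and discharge dates, because recorded duration may be rounded up. This version understates mortality, discards deaths that may reflect early care, and misses overnight stays under 24 hours.

5. Standardize every version by age and sex. Retain inpatient transfers throughout, and examine their exclusion separately.

6. Confirm that the corrections agree and that day-zero death shares converge once E is added. Repeat within ST-elevation infarction.

7. Report conventional and aligned ratios together for each year.

Expect alignment to remove only part of the gap. The rest may reflect length of stay, severity, coding or prehospital deaths as well as care. Support for the approach is limited to this condition and these two countries, so repeat the checks before using it elsewhere.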